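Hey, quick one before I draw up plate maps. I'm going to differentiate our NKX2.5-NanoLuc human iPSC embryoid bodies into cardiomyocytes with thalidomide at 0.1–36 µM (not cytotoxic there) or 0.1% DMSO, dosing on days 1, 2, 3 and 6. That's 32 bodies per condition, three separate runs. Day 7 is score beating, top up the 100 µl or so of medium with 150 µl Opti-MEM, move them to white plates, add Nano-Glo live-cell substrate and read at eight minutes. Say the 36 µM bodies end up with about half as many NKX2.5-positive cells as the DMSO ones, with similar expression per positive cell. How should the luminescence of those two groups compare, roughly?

The first thing I'd consider is whether thalidomide could dim NanoLuc directly and mimic lost cardiomyocytes. A molecule added on day 6 spends about a day in warm medium near pH 7.4, where it hydrolyses with a half-life of roughly several hours. Your top-up then dilutes it 2.5-fold, so the enzyme would meet about 14 µM if none had decayed, and more likely around 1 µM or less. To distort a twofold difference, thalidomide or its polar hydrolysis products would need to be fairly potent inhibitors in the presence of furimazine. There's no particular reason to expect that.

The cells, meanwhile, cool a little during scoring, receive Opti-MEM and get pipetted into a new well. Their beating may slow, but you've already scored it, and neither their identity nor their accumulated reporter will change much over that interval. NanoLuc needs no ATP, so a brief metabolic dip hardly matters, and both groups experience the same cooling.

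Furimazine then has eight minutes to diffuse inward. It crosses membranes readily, but outer cells will probably see more than the core and contribute more light. That weighting largely cancels between similarly built bodies. It would shift the ratio substantially only if thalidomide markedly changed their size or how deep the positive cells sit. Nothing you describe suggests that, and you'd see a large size change while scoring.

So I'd expect the 36 µM bodies to give roughly half the background-subtracted luminescence of the DMSO bodies, since half as many cells are each making a similar amount of reporter. For the plate maps, spread DMSO wells across each plate, include medium-plus-substrate blanks, and add substrate in reading order so that every well gets about the same eight minutes.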